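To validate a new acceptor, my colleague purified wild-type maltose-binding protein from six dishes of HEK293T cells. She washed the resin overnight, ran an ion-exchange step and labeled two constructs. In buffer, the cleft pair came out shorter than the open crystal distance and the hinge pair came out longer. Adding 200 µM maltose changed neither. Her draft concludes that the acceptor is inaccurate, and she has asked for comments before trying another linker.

Both errors point toward the closed structure, so the acceptor may be fine. Wild-type protein from these cells can apparently keep a host ligand through washing and ion exchange, however readily maltose dissociates. She should remake both constructs with the pocket-weakening W340A mutation and titrate to 10 mM maltose, which gives 97% occupancy at its Kd of about 280 µM. Because evidence for carryover is slim, she should call the buffer state open only after both pairs show opposite, saturable shifts of roughly the predicted size.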